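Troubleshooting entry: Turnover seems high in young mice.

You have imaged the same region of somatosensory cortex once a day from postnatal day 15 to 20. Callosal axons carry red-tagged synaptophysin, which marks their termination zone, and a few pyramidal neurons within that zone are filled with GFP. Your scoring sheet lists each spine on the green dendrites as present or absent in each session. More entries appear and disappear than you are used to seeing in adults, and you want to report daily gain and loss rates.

Match the spines across sessions and calculate the rates as usual.

Daily matching becomes misleading when the scored objects are developing presynaptic puncta. These can travel along the axon, split or merge within minutes, so one surviving punctum may be recorded as both a loss and a gain. Your sheet, however, lists spines, which are anchored to their dendrite. The synaptophysin signal only tells you where to look.

1. Find each dendritic segment using the vasculature and its branch points.
2. Identify spines by where they join the shaft, applying the same scoring criteria throughout.
3. For each pair of consecutive days, divide the number of new spines by the earlier day's total to obtain fractional gain. Do the same with vanished spines to obtain fractional loss.
4. Summarize by mouse, since segments from one animal are not independent.

Drop sessions in which a cloudy window or dim signal hides thin spines. If image quality is steady, report the rates as they stand. Spines are expected to turn over faster at this age than in adults.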